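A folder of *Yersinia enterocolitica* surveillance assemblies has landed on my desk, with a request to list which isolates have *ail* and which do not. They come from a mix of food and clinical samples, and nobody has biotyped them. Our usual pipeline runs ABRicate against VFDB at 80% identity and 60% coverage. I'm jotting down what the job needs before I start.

I need evidence that a blank means absence. This pipeline can return no *ail* for any true carrier of this species, probably because its reference is too distant. Other virulence genes and *Y. pseudotuberculosis ail* can still appear, so neither would reassure me. I don't know whether our database version is affected, so I'll first run a known *Y. enterocolitica* carrier under identical settings. If that is missed, I can't use the negatives. I'll also annotate with Bakta and verify candidates against same-species *ail*. Until then, every blank stays marked "undetermined".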